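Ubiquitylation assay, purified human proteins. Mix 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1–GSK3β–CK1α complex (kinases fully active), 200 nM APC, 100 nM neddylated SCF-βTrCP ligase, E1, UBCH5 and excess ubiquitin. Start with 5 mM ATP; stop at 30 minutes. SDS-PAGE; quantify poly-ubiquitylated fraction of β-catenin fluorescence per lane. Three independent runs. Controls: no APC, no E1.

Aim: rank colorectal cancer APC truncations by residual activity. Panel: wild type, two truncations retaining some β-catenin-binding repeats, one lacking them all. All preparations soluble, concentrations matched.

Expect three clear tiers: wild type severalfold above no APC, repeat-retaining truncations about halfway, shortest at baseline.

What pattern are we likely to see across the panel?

Three tiers would need APC to limit how much β-catenin has been modified at 30 minutes, so let's start with what happens without it. AXIN1 binds β-catenin directly and holds both kinases next to it. CK1α primes, GSK3β completes the phosphodegron, and βTrCP recognises that without needing APC. So the no-APC lane already contains a complete pathway.

How far could that get? We have 1 µM substrate and 150 nM kinase complex, so each complex must process about seven molecules, or one every four to five minutes. At four phosphates each, that's roughly one phosphorylation a minute. Each ligase has to handle ten molecules, one every three minutes. Those are modest demands for fully active kinases and neddylated SCF with plenty of ATP and ubiquitin.

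Could capture still be slow enough for APC to matter? Its binding repeats should help most when β-catenin is scarce, but at 1 µM, even micromolar affinity would keep a good share of AXIN1 occupied. Slow product release or chain initiation could preserve some APC dependence, and we haven't measured either. Still, for wild type to be severalfold higher, the no-APC reaction must stay below perhaps a quarter or a third converted for the full half hour. I wouldn't count on that.

Then there's the readout. Once a molecule counts as poly-ubiquitylated, getting there sooner or carrying a longer chain adds nothing. Wild type could finish in five minutes and a truncation in twenty, and they'd score alike. Matched, soluble preparations and three runs won't recover that difference, and the no-E1 control only tells us where zero is.

The shortest truncation may well match no APC, then, but that baseline is probably high. It could also retain some activity through its remaining domains, which we'd miss near the ceiling.

So I expect substantial ubiquitylation in everything except no E1, with wild type, the truncations and no APC bunched together, and any wild-type advantage too small to give three reliable tiers. Before running the panel, I'd do a short time course with wild type and no APC, then rank the truncations by initial rate in the window where those two separate.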